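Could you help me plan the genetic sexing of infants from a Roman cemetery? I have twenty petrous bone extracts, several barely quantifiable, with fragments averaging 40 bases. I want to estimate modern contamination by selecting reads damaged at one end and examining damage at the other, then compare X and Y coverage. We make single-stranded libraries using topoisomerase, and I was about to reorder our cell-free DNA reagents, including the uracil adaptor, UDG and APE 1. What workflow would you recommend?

Change the adaptor and leave out both enzymes. Digestion suits cell-free DNA, which has negligible uracil, but your contamination estimate relies on uracils in the bone DNA. Topoisomerase attaches the second adaptor to the original strand, and the copy is only completed after digestion, so copying is no guarantee of safety. You could lose the 3′ C-to-T signal while 5′ damage, yield and mapping rate all look healthy. Your comparison between ends would then be meaningless.

1. Order a short, 5′-phosphorylated first adaptor with dSpacer, a stable abasic analogue, where the uracil now sits near the 5′ end. Insist on HPLC purification, since unphosphorylated contaminants probably feed dimer formation.
2. Ligate it to the denatured DNA, starting with a plentiful extract, and copy with a uracil-tolerant polymerase such as Taq.
3. Attach the second adaptor and purify.
4. Assemble the PCR with a uracil-tolerant polymerase and no UDG or APE 1. Hold it at 72°C for five minutes to fill the nick, then denature and cycle.
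5. Carry a blank throughout. The dSpacer reportedly works without APE 1, but the reason is unknown, so confirm it in your hands.
6. Dilute that plentiful extract down to the level of your poorest samples and see where dimers appear. At very low input, expect more than digestion would leave. Use more extract for those infants if you can.
7. Sequence shallowly and plot substitutions from each end. Both should show rising C-to-T. Do not expect 3′ G-to-A, which belongs to double-stranded preparations.
8. Once that holds, prepare the rest, estimate contamination and compare X and Y coverage.

The evidence for signal loss covers little material and one protocol. If you already have a digested library with only 5′ damage, remake it from the same extract without UDG and compare the plots before doubting that infant's DNA.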